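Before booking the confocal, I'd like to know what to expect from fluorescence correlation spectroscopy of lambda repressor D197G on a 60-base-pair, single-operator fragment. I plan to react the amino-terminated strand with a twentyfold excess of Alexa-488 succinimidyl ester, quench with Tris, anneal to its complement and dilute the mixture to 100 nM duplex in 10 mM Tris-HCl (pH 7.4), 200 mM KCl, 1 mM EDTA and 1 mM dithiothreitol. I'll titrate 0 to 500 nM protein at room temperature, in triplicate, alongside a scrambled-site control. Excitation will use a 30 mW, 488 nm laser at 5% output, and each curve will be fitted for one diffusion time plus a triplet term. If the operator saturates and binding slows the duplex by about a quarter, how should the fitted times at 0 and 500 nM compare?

Ordinarily the diffusion time would rise by roughly 25 to 35%. Triplet blinking should not interfere, since it takes microseconds and has its own fit term. Free dye matters much more, because your preparation never removes it. Tris quenches the ester's reactivity but leaves the dye fluorescent.

Even with complete labelling, 100 nM duplex will come with about 1.9 µM free dye. At similar brightness, the duplex supplies only about 5% of the correlation amplitude. Free dye diffuses roughly five to ten times faster and will dominate a one-component fit. The high total concentration also makes the correlation weak. Your scrambled control will look equally flat, so binding could seem absent.

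As planned, the fitted times at 0 and 500 nM will be nearly identical and close to that of free dye, probably differing by a few percent at most. Before booking, purify the labelled strand by HPLC or thorough gel filtration and confirm that free dye is gone. You should then see the expected slowing with the operator fragment.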